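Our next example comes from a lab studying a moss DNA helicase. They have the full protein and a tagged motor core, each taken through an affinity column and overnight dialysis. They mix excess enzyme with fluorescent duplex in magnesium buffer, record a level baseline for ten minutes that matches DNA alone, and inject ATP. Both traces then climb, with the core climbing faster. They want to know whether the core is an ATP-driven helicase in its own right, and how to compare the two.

Look at those ten minutes before the injection. Enzyme, DNA and magnesium are all together, and nothing happens. Why do I care? Because a shortened motor can apparently bring nucleotide with it through purification, even when its parent doesn't, and then unwind DNA before you have supplied any. Had this trace risen early, we would compare A260/A280 between the proteins, dialyze longer and try again. But it sits right on the DNA-only control until ATP arrives. There is no unexplained activity, so we take the ATP requirement at face value and do the ordinary analysis.

First, turn fluorescence into fraction unwound. Subtract the intact duplex signal, then divide by the difference between fully separated and intact DNA. Raw brightness depends on your instrument, and this puts every run on one scale.

Second, call the injection time zero and fit the early, straight part of each curve. Don't compare only the endpoints, because a slow enzyme and a fast one can finish in the same place.

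Third, make the comparison fair. Match molar protein concentrations, counting the tag in your extinction coefficient, and keep DNA, ATP, magnesium and temperature the same. Repeat with independent preparations, since the active fraction varies from batch to batch.

Fourth, vary the ATP, keeping magnesium sufficient. That tells you whether the core is faster at saturation or simply needs less ATP to get going.

Fifth, change the core's Walker A lysine to alanine and purify that mutant the same way. If it is inactive, a stray enzyme from the expression host is an unlikely explanation.

Finally, put the products on a gel and look for intact, separated strands. If those checks hold, you can say plainly that the core is sufficient for ATP-dependent unwinding of this substrate, and report its rate beside that of the full protein.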